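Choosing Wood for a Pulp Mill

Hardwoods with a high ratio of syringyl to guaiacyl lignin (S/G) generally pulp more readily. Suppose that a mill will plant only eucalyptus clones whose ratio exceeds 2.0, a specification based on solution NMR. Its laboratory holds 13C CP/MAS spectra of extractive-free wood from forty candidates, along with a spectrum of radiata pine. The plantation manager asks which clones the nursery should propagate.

The specification is an absolute cutoff, so a correct ranking is not enough. Scaling the pine spectrum at 148 ppm and subtracting it tends to halve S/G and shrink the differences between clones, probably because pine's shoulder at 153 ppm cancels true S signal. The mill could therefore reject its best trees.

Constrained peak fitting agrees much better with solution HSQC NMR. Place an S peak at 153 ppm and G peaks at 148.5 and 146.5 ppm, adding any overlapping neighbors. Begin with pseudo-Voigt shapes that are 90% Gaussian, and refine them on one representative spectrum, letting positions move only about 0.1 ppm. Then fix every position, width and shape, and fit all clones by amplitude alone. From the areas, calculate S/G = A(153) / [A(148.5) + A(146.5)].

Repeat the procedure about seven times, varying the starting Gaussian fraction from 90% to 10%, and compare each mean with the cutoff. The standard deviation reflects fitting sensitivity rather than accuracy. Because the evidence rests on poplar and laboratories report mixed results, check several clones by HSQC before propagation, especially borderline ones.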